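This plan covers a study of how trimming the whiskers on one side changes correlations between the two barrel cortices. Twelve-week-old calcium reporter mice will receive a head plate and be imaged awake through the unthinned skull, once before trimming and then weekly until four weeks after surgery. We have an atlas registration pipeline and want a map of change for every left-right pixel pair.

The customary preparation coats the skull with cyanoacrylate or clear methacrylate cement. Both set on their own schedule, trapping bubbles and developing drying marks that may emerge too late to fix. Each hidden pixel also disables its opposite, so a patch over 5% of the field can remove 10% of the map.

We will instead use Norland Optical Adhesive 61 (NOA61), which remains workable until UV exposure. We will omit pretreatment, since EDTA brings no measurable gain in visible vessels and skulls cleared with urea and detergent usually cloud within weeks.

1. Glue a plate around both hemispheres on clean, dry bone, keeping the field free of glue. Allow ten minutes so the adhesives cannot mix.
2. Place a little NOA61 centrally. Flooding the well makes it climb the rim and lie unevenly.
3. Clear any bubbles and lower a coverslip about 10 mm wide and 0.15 mm thick.
4. Fill through the edge gaps with a fine tool, leaving the upper face clean.
5. Examine under magnification and remove every bubble. This step matters most, because curing makes defects permanent.
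6. Shield the eyes and cure until solid, starting from two to five minutes at 310–330 nm. Test the lamp on a spare drop beforehand, and limit exposure because curing releases heat.
7. Cap the window, cement around the plate, and replace the cap after each session.

On surgery day and weekly, we will calculate obscured area divided by window area. Artifacts appear black in speckle maps of 1/K², where K is local standard deviation over mean intensity. Clarity will be scored separately as the percentage of vessel pixels in Otsu-thresholded 530 nm images, with rim and artifacts masked. Correlations will exclude obscured pixels and their mirrors.

Evidence is limited and differs among labs, and mild haze can develop after two weeks. We will confirm these scores in our first animals before operating on the rest.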